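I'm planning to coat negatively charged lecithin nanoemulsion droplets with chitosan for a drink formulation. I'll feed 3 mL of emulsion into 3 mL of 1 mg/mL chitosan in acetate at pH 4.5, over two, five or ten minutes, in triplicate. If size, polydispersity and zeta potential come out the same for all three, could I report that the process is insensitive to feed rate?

Look at what your three conditions have in common. In each, untreated particles keep arriving among others that have had time to take on the opposite charge. Two such populations can stick together, and if every feed is slow compared with coating, every feed may suffer about equally.

Your first droplets should turn positive in chitosan while negative ones are still coming in. Cationic liposomes fed into the anionic polymer Eudragit S100 can give matching sizes over a tenfold range of slow rates, yet come out smaller when added within seconds, probably because they all reverse charge together. For emulsions this is only a suspicion, but you could be describing consistent clumping as a robust process. Matching zeta potentials wouldn't exclude that, since clusters get coated too.

You could therefore claim only that feeds of two to ten minutes agree. Before saying more, add triplicates at about 250 µL/s, or 12 seconds, and as a single quick injection. Deliver them into excess chitosan under vigorous stirring, starting at 1000 rpm, and compare size and polydispersity with the bare emulsion. If slow feeding causes clusters, both should fall towards that baseline. Call rate unimportant only if the injection also brings no improvement. Should clumps remain, test 0.5 and 2 mg/mL chitosan with everything else fixed, because a shortage promotes aggregation but extra polymer can also broaden the distribution.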